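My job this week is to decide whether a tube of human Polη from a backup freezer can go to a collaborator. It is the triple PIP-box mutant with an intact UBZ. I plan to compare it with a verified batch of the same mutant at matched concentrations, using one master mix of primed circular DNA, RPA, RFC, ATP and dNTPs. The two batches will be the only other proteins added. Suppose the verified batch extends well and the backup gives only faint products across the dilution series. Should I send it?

Most people would first recheck the protein concentration and repeat the comparison with a fresh dilution, suspecting the tube. I think that is right here, but I want to be sure, because low extension by this mutant is sometimes normal.

That happens when PCNA or Ub-PCNA is loaded on RPA-coated circles. With no PIP box, the UBZ cannot give net stimulation, and either clamp takes extension below the no-clamp level. I would not reject a preparation for that drop if its basal activity were normal and wild type were stimulated.

My mix contains no PCNA in either form, so inhibition by a clamp cannot arise. The comparator also carries the same mutations and sees the same RFC and RPA. What I am measuring is basal activity, and a large shortfall points to the preparation, although it does not tell me what went wrong with it.

I will confirm the concentration, look at the protein on a gel and repeat the assay. If it remains far weaker than the verified batch, I will withhold it and send good material instead.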